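What leaves a sample before anyone scores it? In functional brain imaging, it is the corrupted frames. Some people lose many more than others, and their estimated connections between brain regions can reflect that loss. A motion score calculated from the remaining frames may nonetheless look reassuring.

In long cell migration assays, it is the cells that pass through a membrane and then let go. Only those still attached are stained, so a poorly adhering population appears to have crossed less. Both procedures lose unequal amounts from the subjects being compared, and neither routine score records it.

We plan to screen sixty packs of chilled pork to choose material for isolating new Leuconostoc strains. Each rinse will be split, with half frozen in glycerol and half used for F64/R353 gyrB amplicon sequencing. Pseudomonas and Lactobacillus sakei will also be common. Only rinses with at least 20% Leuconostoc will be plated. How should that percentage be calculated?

Retaining only the intended gene would be our version of staining only the membrane. These primers also copy the paralogue parE, the source of 60–90% of Leuconostoc reads, about 30% of L. sakei reads and no Pseudomonas reads. At 80% parE, a rinse with 30% Leuconostoc among Pseudomonas would score about 8%, and we would pass it over.

Bad imaging frames deserve deletion, but parE reads, like fallen cells, belong in the total. Count both genes as follows.

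1. Build a reference of gyrB and parE amplicon regions from several genomes per species.
2. Assign reads against both together.
3. Divide Leuconostoc's summed reads by all gyrB and parE reads in the rinse. Do not halve them.
4. Check borderline rinses by qPCR before rejecting them, since Leuconostoc can read low even after summing.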